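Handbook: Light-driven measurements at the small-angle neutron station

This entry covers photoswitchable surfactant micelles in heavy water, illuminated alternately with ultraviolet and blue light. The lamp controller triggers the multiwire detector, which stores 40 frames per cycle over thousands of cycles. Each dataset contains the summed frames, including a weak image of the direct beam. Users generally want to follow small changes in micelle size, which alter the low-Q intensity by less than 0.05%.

1. Run solvent with identical lamp cycling, trigger, frames, geometry and beamstop, to comparable statistics. Wire detectors can carry a frame-locked ripple approaching 0.1% per pixel, shifting in phase between rows and spreading from beam spots into low Q.
2. On one scale, remove each run's cycle mean, then subtract the solvent's remainder from the sample's, frame by frame. Mean removal alone leaves the ripple intact.
3. Never divide frames by the beam image unchecked, because the ripple imitates changing transmission.
4. Judge the ripple's size from your solvent run, because the figure above describes only one detector.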